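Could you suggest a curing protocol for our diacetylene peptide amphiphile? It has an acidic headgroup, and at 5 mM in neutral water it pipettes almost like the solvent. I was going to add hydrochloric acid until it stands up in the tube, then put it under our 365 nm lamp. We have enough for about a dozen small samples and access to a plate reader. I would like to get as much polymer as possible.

Irradiate the neutral liquid first. It can already contain long fibers, and it needs no gelation step. Acid may give you a firmer sample with less polymer, probably because the reaction requires a specific monomer orientation that tighter association does not ensure.

1. Make 5 mM samples without added salt at pH 7, with pH 5 and 9 on either side. Keep their volumes and distance from the lamp equal.
2. Read spectra before exposure and at intervals from 30 seconds to one hour.
3. Integrate absorbance from 400 to 700 nm and compare at matched times. Also divide absorbance at 640 nm by that at 530 nm, where a high value means ordered blue polymer. Both are relative measures, so do not report them as percent conversion.
4. Spend your remaining samples near the pH with the most polymer signal, even if that sample never gels.

Neutral pH is a starting guess based on limited evidence. Let your spectra decide, and repeat the screen if you change the peptide, salts or lamp.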